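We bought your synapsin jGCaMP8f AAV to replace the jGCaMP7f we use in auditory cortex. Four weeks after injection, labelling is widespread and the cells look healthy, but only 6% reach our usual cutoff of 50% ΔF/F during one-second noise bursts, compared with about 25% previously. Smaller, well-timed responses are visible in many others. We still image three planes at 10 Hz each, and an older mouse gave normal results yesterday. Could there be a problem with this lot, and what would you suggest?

A faulty lot is unlikely, given the widespread labelling, healthy cells and well-timed responses. The likelier explanation is that your cutoff and frame rate suit jGCaMP7f better than jGCaMP8f. Although the newer sensor responds more strongly to a single spike, it decays much faster, so it probably accumulates less signal over a one-second burst. With a frame every 100 ms, you will also miss the peaks of many brief onset responses. Even at 30 Hz, healthy 8f cells can peak at less than half the 7f amplitude during sustained visual stimuli, though the ratio for your sounds and frame rate needs measuring. Yesterday's normal result makes a rig fault unlikely.

First, reanalyse the recordings you have. Replace the fixed 50% cutoff with a test of each cell's response against its own baseline across trials, and set the false-positive rate using silent trials or shuffled onsets. Use short windows, such as the first 200 ms after onset and after offset, alongside the full second, and reduce any smoothing. Apply the same analysis to your 7f data, since its responsive fraction will change too.

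Next, image one narrow field as a single plane at about 120 Hz if your scanner allows, since 30 Hz still misses peaks, then repeat it with your usual settings and the same sounds. If the peaks grow and more cells pass, sampling is part of the loss. Downsampling the fast recording to 10 Hz by keeping every twelfth frame gives you the same comparison on identical trials. Process silent trials the same way, because noise also inflates peaks. Amplitudes may still fall short of 7f, so avoid pooling ΔF/F across the two sensors, and set new norms for amplitude and responsive fraction from healthy 8f mice at your final settings.

If you need three planes at 10 Hz, jGCaMP8s is the better choice, because its larger, longer responses tolerate slower sampling. jGCaMP8m is a good compromise when timing matters more, and staying with 7f is best for completing an existing dataset. Pilot any change in two mice first.

Should responses remain scarce with fast imaging and the revised analysis, confirm that the field lies in auditory cortex with a widefield sound map and that the new mice hear normally. If both check out, send us the lot number, dilution, injection volume and example traces so we can investigate.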